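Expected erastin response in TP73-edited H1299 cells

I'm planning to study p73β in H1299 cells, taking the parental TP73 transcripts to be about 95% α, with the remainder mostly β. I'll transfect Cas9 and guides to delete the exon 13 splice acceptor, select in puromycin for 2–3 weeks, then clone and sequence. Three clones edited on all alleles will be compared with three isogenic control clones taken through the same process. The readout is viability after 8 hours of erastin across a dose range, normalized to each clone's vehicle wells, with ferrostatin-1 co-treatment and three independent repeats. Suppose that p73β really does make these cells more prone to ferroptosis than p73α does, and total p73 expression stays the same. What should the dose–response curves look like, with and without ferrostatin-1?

Let's draw the splicing first. The α transcript includes exon 13, and β skips it, so removing the acceptor on every allele should turn nearly all the α into β. With total expression unchanged, we go from about 5% β at most to predominantly β.

What else gets converted? Transcripts that already lack exon 11, or exons 11 and 12, will also lose exon 13, so γ becomes ε and ζ becomes δ. To confound us, these would need to be a substantial share of the pool or extraordinarily potent. But we start with 95% α and a remainder that is mostly β, leaving roughly a percent or two for everything else. Deleting this acceptor gives little reason for exons 11 and 12 to be skipped much more often. RT-PCR across exons 10–14 would confirm the switch and reveal any cryptic acceptor use, but δ and ε are unlikely to matter.

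Then we have the timing. Erastin must deplete glutathione before lipid peroxides accumulate, so eight hours is fairly early. We may get partial killing without a lower plateau, particularly in dense cultures. That limits the size of the gap and our ability to fit an IC50, but it should not reverse the order, since the more susceptible cells should begin dying first. Normalizing each clone to its vehicle wells handles baseline growth differences, provided density at treatment is matched.

So we expect both groups to start at 100%, with the three edited clones falling at lower erastin doses and lying below the controls through the responsive range. Their curves shift left, with the clearest separation at doses that only partly kill the controls. With ferrostatin-1, both sets should flatten towards vehicle viability and the gap should largely disappear, supporting greater ferroptosis after the α-to-β switch. The size of the shift cannot be predicted from these facts.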